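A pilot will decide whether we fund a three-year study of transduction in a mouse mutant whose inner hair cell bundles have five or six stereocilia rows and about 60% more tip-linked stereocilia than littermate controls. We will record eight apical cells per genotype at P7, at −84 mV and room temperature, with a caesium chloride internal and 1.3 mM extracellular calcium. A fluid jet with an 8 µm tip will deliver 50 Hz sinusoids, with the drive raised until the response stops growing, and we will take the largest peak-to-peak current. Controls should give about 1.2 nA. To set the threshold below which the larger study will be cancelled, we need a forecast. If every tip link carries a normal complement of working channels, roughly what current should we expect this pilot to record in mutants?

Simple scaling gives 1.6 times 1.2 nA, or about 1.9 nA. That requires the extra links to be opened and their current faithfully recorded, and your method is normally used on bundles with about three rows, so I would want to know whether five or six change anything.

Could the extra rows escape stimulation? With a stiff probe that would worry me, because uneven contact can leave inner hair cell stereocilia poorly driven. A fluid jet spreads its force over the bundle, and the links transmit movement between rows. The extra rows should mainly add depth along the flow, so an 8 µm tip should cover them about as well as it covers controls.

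Covering a bundle is different from deflecting every row, though, and what matters for cancellation is whether a low reading would have only one explanation. A mutant current of 1.2 nA could mean that the extra links are silent, or that all are functional and the jet recruits only five eighths of them. The peak-to-peak value would be identical.

Nothing in your description would let me calculate the recruited fraction. What is known comes from trying the method on malformed bundles, and the evidence is limited. They can follow the jet poorly, and turning it up pulls the rows apart and loses current, so recordings can level off near control values with channels still in reserve. A modest push toward the tallest row can bring out more current safely.

So I would forecast clearly less than 1.9 nA, perhaps no more than 1.2 nA, and I would not cancel on that result. Add an excitatory step between two identical bursts, keeping their amplitude below any visible row separation. Start with roughly 100 ms at a quarter of the peak drive and raise the step gently. If the second burst outgrows the first more in mutants than in controls, the original pilot would have understated their advantage. Make the funding decision after that test.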